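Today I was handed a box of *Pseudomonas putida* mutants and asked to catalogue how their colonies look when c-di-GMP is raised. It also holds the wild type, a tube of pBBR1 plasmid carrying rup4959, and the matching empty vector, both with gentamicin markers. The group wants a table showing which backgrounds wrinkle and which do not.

My table only means something if every strain gets a working cyclase. Electroporating from the tube is tempting, but that route has reportedly rearranged rup4959 pBBR1 plasmids, and conjugation did not. I could end up with resistant, PCR-positive clones that are smooth for reasons unrelated to their mutations. This rests on a qualitative observation from a single laboratory, so I cannot estimate the risk. Still, triparental mating costs little, and I will use it.

First I need each plasmid in an *E. coli* donor. I will grow the donors and a pRK600 helper overnight at 37°C, and the recipients at 30°C, each with its antibiotics. The wild type and empty vector get matings too.

For each cross I will combine about 0.75 mL of each of the three cultures, pellet, rinse, and resuspend in 50 µL LB. That goes on a 0.45 µm filter on nonselective LB agar overnight at 30°C. Next day I will wash the cells into 10 mL M9 buffer and plate serial dilutions on LB with 100 µg/mL nitrofurantoin and 50–100 µg/mL gentamicin. Chloramphenicol would not remove the helper, since pRK600 confers resistance. Each parent plated alone must fail to grow.

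I will streak at least 50 exconjugants per strain and wait 48 hours at 30°C before using the stereomicroscope, because wrinkles come late and can be faint. A few backgrounds split into types, so my table needs proportions, and I will save every type.

Smooth entries need more work. I will recover the plasmid and compare its digest with the original. Then I will grow the strain without gentamicin, pick sensitive colonies, confirm loss by extraction, mate again and score another 50. Wrinkling throughout would suggest a bad plasmid the first time. Smoothness again would point to the chromosome, though I will name the gene only after complementation.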